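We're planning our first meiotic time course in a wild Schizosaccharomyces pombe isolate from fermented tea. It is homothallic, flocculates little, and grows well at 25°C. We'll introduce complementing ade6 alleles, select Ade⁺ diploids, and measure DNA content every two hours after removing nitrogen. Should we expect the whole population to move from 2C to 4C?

Your selection keeps ploidy in place, but the response depends on a cell identity that this organism can rewrite. With an unstable identity, even one colony can yield several kinds of cell, whose behaviours are superimposed in the readout.

Laboratory ade6 diploids contain cells that express a single mating type or mate, probably because mat1 goes on switching. A homothallic isolate switches too, so I suspect you'll see a lingering 2C peak and some higher signal from mated cells. You might mistake that for naturally inefficient meiosis. Microscopy, with map3 and mam1 reporters for the two mating types, should reveal whether the mixture is present.

I would engineer the H1Δ17 deletion into mat1-P and mat1-M derivatives of your isolate, and confirm that it stops switching in this background. Link natMX to one allele and hphMX to the other, mate, and select on both drugs next day. Use fresh colonies, and check for sporulation without mating before interpreting the peaks.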